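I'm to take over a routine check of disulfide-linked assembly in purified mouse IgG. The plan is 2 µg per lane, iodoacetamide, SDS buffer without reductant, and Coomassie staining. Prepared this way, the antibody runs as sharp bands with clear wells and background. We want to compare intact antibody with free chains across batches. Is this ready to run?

I'd be leaving bonds intact and trusting the bands to represent the whole sample. That fails if the gentle preparation also leaves material stuck together, so that one form goes uncounted. The C-terminal fragment of the p75 receptor can do this: without reductant it smears and loses monomer, probably into aggregates, which may exaggerate its dimer. There, 1% β-mercaptoethanol instead of 0% or the usual 5% clears the smear and spares the transmembrane Cys257 link.

But that error needs unresolved protein, and this antibody resolves cleanly. Low reductant would have nothing to rescue, and could break the accessible interchain disulfides, creating the very free chains I'm measuring. I'll run it as written, without reductant.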